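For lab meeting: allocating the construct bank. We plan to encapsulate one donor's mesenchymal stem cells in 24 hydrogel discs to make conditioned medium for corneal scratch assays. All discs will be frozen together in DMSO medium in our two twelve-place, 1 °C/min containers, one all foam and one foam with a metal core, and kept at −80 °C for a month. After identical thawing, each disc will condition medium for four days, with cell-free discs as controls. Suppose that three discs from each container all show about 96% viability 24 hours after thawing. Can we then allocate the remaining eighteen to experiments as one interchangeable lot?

Your 96%, assuming it comes from a live/dead stain, is the fraction of the cells still visible at 24 hours that have intact membranes. Cells that broke up after thawing can drop out of that count, while stressed or senescent cells score as alive. Two discs could therefore both read 96% and still differ in how many cells they hold and what those cells secrete over four days, which is what your scratch assay depends on.

Is there a reason for such a difference to follow the container? Donor, freezing medium, storage and thawing are shared, so those drop out. Residual DMSO should also be similar in both sets. Both containers are rated at 1 °C/min, which argues against a large difference, but that is a nominal rate for a standard load. A metal core changes how heat moves among the vials, so the two designs need not remove latent heat equally once ice forms. I don't know that this would alter secretion, but any effect would be shared by a whole set of discs, and your viability result could look the same either way. The cell-free controls would not reveal it, since they only report what the gel and medium contribute.

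With nine discs left from each container, free allocation could easily put mostly one kind into a small experimental arm, where a freezing effect would pass for a treatment effect. Demonstrating equal potency would use up much of the bank, whereas balancing the allocation costs no discs.

So use all eighteen, but as two blocks of nine, because the viability result leaves a difference in potency untested. Keep the container identity attached to each disc and its conditioned medium, and randomize within the blocks so that every comparison draws equally on both.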